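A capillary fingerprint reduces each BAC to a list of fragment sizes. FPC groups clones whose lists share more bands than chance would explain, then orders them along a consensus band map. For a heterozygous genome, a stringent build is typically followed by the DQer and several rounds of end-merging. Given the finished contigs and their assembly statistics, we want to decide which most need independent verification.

Repeats can give unrelated regions many shared bands. Their clones then join in the initial build, where merge audits never look. The DQer only tightens cutoffs, so strong matches persist. Yet two regions fit one consensus badly, leaving questionable (Q) clones. It follows that we should rank contigs by Q clones divided by total clones, inspecting first above roughly 20%. Poor fingerprints also produce Qs, so split only when independent anchors place at least two clones in each of two regions. The threshold is provisional and laboratories' findings differ, so compare confirmation rates against random low-Q contigs.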